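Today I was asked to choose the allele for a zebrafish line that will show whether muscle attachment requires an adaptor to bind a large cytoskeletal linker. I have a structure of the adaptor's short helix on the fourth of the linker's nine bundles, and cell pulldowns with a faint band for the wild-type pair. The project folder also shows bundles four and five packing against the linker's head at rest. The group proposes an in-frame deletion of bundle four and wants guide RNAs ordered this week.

The fish will answer the question only if the allele really lowers binding. Would this one? Bundle four helps hold the linker shut, and it has eight relatives. Below saturation, recovery goes roughly as accessible fraction over dissociation constant, summed across sites. My faint band could mean that nearly all those sites are covered. If the linker is mostly closed, I should bet on the deletion binding more adaptor. We could spend a year interpreting a strengthened interaction as a lost one. Unfolding the bundle with a point mutation carries the same risk.

So my first choice is to edit the adaptor, removing its helix or putting alanines at the most buried hydrophobic positions. That should defeat every bundle that reads the helix while leaving the linker untouched.

Before ordering, I want to know which bundles those are. I'll model each with the helix in AlphaFold Multimer, using the structure to stitch together any bundle split by an insertion. Bundle four and a known non-binder must score clearly apart, or I won't believe the screen. Then I'll shortlist by low interchain predicted aligned error and consistency across the top five models.

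Next come pulldowns with short pieces that cannot close: bundle four, my shortlist and one predicted negative. A hit spanning several bundles only gives me a region, and anything with a dimerisation domain could be borrowing endogenous linker.

I'll also compare full-length wild-type and deletion at least three times, normalised to captured bait. I need a tag-only lane, because dividing by a near-background band would give me an unreliable ratio. Retained or increased binding, together with positive separate fragments, would mean extra sites alongside a valid structure. The adaptor mutant must erase any gain.

Opening remains my conjecture until I test an independent activating mutation with and without the deletion. Meanwhile, I'll recommend the adaptor allele, subject to those pulldowns.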